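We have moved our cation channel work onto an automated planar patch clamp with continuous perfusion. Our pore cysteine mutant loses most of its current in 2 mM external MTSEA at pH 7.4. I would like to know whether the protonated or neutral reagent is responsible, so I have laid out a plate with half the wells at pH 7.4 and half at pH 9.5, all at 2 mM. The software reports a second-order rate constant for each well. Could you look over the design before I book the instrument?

At millimolar MTSEA, modification of a pore cysteine can be close to its maximal rate, apparently because a slow conformational change limits exposure. Your high pH wells will contain a tenth as much charged reagent, yet could slow only twofold even if that form does all the work. The software's constants assume proportionality, so export the time courses and add concentration to your design.

1. Divide the plate among 2 and 0.1 mM total MTSEA at each pH. Dilution at fixed pH is what separates saturation from altered chemistry.
2. Put cysteine in the internal solution to scavenge reagent that crosses the membrane. Alternate sweeps with and without fresh MTSEA to correct rundown, and read inhibition after washout to exclude reversible block.
3. For 2 mM at high pH, provisionally double your present time constant and program four to five times that much cumulative exposure. Extra thiolate may bring little acceleration. Allow longer for dilute wells, and extend any run that has no plateau.
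4. Measure each final solution's pH. The charged fraction is 1/(1 + 10^(pH − 8.5)), and the remainder is neutral. Multiply by total MTSEA to get each form's concentration, C.
5. Extract each time constant and fit τ = τmin × (1 + K/C) as a straight line against 1/C, once per form, with the intercept free. The intercept is τmin, and slope divided by intercept is K, the concentration giving half the maximal rate.
6. Favor the form that puts all four conditions on one rising line. Check their rank order, since the most dilute point can control the fit.

If the intercept is negligible, second-order constants based on the active form are fine. If neither form fits, examine cysteine ionization, hydrolysis and pH-dependent gating. Evidence for this saturation is narrow and its mechanism is unproven, so let your own dilutions decide.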